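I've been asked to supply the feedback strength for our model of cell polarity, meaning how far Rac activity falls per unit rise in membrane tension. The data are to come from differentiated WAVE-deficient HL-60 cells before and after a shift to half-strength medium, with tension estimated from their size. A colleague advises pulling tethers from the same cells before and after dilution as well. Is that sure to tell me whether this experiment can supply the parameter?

Yes, provided the controls work and the measurement is precise enough. It is a usable way to find out whether apparent tension rose, though it hasn't been tested against other ways. It cannot make the tension rise.

Without it, I could divide a real Rac change by an imaginary tension change. These cells roughly double their volume in half-strength medium, and their excess Rac signalling falls into line with wild type in that medium, while tether force shows no detectable lasting increase at 3–15 minutes. The picture is mixed from lab to lab, so I need numbers from our own cells.

Here is my order of work.

1. I'll decide beforehand on the smallest force increase that would matter to the model.
2. I'll calibrate the trap and record each cell's baseline force and volume.
3. I'll add one volume of deionized water with our 0.2% BSA and 10 nM fMLP, so the stimulus stays constant.
4. I'll remeasure those cells from minute 3 to minute 15, confirm that they swell, and keep Rac sampling within that window.
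5. I'll run an isotonic sham to capture handling effects, plus a treatment known to change force to show that I can detect a change.
6. I'll calculate the mean force change minus the sham's, with a confidence interval.

If force clearly rises, I'll keep those conditions, control for other osmotic effects, and convert force F to apparent tension using T = F²/(8π²κ), where κ is bending stiffness. If the positive control works and the interval excludes my threshold rise, I'll try stronger dilutions and remeasure intact cells. That outcome wouldn't justify deleting tension sensing from the model, since force reflects both bilayer tension and cortex adhesion. Any other outcome sends me back to improve the measurement.

I'll fit the feedback strength only from conditions with a measured rise.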